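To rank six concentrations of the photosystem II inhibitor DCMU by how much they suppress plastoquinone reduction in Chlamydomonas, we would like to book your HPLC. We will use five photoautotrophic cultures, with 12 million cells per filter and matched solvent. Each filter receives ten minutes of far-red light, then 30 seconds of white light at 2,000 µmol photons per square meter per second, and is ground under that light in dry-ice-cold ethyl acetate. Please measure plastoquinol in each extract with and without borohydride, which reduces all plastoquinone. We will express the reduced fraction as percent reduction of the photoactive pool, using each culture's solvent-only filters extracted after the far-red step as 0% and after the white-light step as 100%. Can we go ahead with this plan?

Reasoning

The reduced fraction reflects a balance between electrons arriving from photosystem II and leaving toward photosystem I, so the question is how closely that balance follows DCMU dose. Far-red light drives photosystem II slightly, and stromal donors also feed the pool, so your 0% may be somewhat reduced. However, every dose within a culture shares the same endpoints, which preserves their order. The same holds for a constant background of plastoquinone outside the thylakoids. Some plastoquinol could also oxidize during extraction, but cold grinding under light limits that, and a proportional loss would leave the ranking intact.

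Would that background really stay constant, though? If stored plastoquinone exchanges with the thylakoid pool, a sample lit for much longer than its reference could accumulate extra plastoquinol, and the two would no longer share a scale. Here, every treated filter gets the same ten minutes of far-red light and the same 30 seconds of white light as the 100% reference. None has extra time to draw on stores, so the solvent filter shows just what that exposure achieves without inhibitor.

Raising the DCMU dose slows the inflow from photosystem II while the white light continues to drive photosystem I, so the reduced fraction should fall. It need not fall in proportion to the centers blocked, and two weak doses might tie. You are ranking suppression of plastoquinone reduction, however, so such a tie would be a valid result for this light.

Yes, go ahead and book the HPLC as planned. With matched timing and solvent, and five cultures each carrying their own references, I am confident that the scaling will serve your ranking.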